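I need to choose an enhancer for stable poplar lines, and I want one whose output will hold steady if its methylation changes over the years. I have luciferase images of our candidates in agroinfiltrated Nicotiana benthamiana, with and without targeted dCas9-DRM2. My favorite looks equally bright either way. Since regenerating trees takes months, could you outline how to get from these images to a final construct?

Those images come from T-DNA that the leaf itself may have methylated. An enhancer that needs methylation could therefore ignore DRM2 and look ideal.

Before choosing, retest with the demethylase dCas9-TET1, using middle and end guides singly. Within leaves, divide targeting/scrambled brightness by the same ratio for inactive TET1. Set aside candidates that consistently depart from one.

Host methylation is not firmly established, so use bisulfite sequencing and advance enhancers whose output holds while methylation demonstrably changes. For saturated candidates, test methylation gain in budding yeast, which has none natively, remembering that steadiness there cannot guarantee steadiness in poplar.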